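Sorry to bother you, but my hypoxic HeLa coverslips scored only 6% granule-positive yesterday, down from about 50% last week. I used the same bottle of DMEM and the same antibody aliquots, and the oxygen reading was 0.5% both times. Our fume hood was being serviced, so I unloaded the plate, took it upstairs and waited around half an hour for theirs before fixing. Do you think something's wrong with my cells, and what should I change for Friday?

Your cells are probably fine. Half an hour in air is long enough for hypoxic stress granules to dissolve, so the wait is the likeliest cause. For Friday:

1. Arrange hood access beforehand and have 4% PFA ready.
2. Fix within a minute or two of opening the chamber, for 15 minutes. If you must go upstairs, carry the plate in an airtight box sealed under hypoxia, and open it at the hood.
3. Leave a spare coverslip in a separate dish in air for 30 minutes before fixing. A low score there, with about 50% after immediate fixation, confirms the explanation.

If both are low, check that confluence matches last week's and test the cells with 0.5 mM arsenite for 45 minutes.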